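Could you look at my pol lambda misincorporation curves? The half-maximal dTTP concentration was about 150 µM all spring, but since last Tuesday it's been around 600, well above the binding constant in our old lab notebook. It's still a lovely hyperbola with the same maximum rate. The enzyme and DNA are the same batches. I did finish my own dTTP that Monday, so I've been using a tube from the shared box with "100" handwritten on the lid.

The shared tube is very probably about a quarter as concentrated as you assumed, perhaps 25 mM instead of 100 mM. That would stretch your concentration axis fourfold while preserving the hyperbola and maximum rate, just as you describe.

Dilute it 1:2,000 in two steps and read the absorbance at 267 nm. With an extinction coefficient of 9,600 per molar per centimetre and a 1 cm path, a true 100 mM stock gives 0.48, while 25 mM gives 0.12. If it reads correctly, suspect a slip in the working dilution you made that week, then hydrolysis from repeated thawing. Absorbance won't reveal hydrolysis, because dTDP and dTMP absorb like dTTP.

Either way, open a fresh commercial stock and compare the two at nominal concentrations of 150 and 600 µM. Fresh dTTP should give about 50% and 80% of the maximum rate, against 20% and 50% for the shared tube. Only if both give the lower values would I remake the buffer and magnesium solution.

If the tube is simply dilute, you can rescue the runs since Tuesday by refitting with the measured concentration. If it has degraded, repeat them. Freeze your new stock in small, dated aliquots, and warn whoever else uses that box.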